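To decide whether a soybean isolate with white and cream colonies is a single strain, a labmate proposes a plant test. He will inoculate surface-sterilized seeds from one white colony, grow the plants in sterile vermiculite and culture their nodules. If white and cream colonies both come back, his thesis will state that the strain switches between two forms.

That result would not support the statement. Two distinct bacteria can return from soybean nodules after inoculation with one colony, including a partner unable to nodulate by itself. His test can give the same answer for one organism or two.

I would have him break up the colony first. He should save a portion for ordinary restreaking and vortex the rest at maximum speed for five minutes, half in buffer and half in buffered sodium deoxycholate. The latter has separated stubborn cultures, although plain buffer might have done so too. From several dilute concentrations, he should select one that both colours survive. Losing a colour only in detergent calls for a weaker solution.

The dilution plates need a week or more. He should then subculture several colonies of each colour and fingerprint them by BOX-PCR. Stable colours with consistently different patterns indicate two bacteria, and stable colours with the same pattern suggest variants. If both colours keep recurring, he should write that the isolate has two colony types and unresolved purity.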